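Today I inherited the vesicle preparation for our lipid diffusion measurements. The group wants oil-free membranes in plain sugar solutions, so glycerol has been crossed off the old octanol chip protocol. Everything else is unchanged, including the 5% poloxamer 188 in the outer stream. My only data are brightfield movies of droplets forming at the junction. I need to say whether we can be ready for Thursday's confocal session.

Those movies end before the risky moment. With glycerol gone, this much poloxamer may tear membranes during dewetting, when the oil withdraws. Outcomes elsewhere run inexplicably from reliable success to almost complete loss, so my answer depends on a pilot with encapsulated dye and labeled lipid.

Filled vesicles mean I keep 5%. Spilled dye and few survivors mean I try 0.1% w/v. If dewetting subsequently stalls without salt, I'll borrow one setup's remedies: slow the confined droplets to roughly 1 mm/s, increase lipid or anionic content, or spin gently (2,000 × g, one minute).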